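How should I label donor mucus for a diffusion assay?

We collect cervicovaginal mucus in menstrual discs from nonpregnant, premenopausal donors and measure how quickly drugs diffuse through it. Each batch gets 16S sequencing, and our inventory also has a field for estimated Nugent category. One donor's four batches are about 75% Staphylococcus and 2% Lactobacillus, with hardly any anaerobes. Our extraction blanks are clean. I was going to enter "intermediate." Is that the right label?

Enter "probably 0–3, Staphylococcus-dominated, not confirmed by smear." The scoring rules suggest intermediate because missing lactobacilli contribute four points and cocci contribute none. On actual slides, however, Staphylococcus and Enterococcus communities land in the low category most often. The reason is unsettled, but 2% of reads does not tell you how many rods a microscopist will see.

For the whole inventory, predict by subtype. Match your taxon names to VALENCIA, compute θ = Σpq / (Σp² + Σq² − Σpq) between batch proportions p and each centroid q, and take the best match, checking weak or close calls. This donor should be IV-C4. Keep that full label, since IV-C overall scores inconsistently.

Evidence for this subtype is limited, and disc mucus may behave differently from swabs. Get paired smears scored blind, tabulate them by subtype, and recount rods and cocci separately where they disagree. Her four batches still represent only one woman. Even if they score low, do not pool them with your Lactobacillus-dominated mucus.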